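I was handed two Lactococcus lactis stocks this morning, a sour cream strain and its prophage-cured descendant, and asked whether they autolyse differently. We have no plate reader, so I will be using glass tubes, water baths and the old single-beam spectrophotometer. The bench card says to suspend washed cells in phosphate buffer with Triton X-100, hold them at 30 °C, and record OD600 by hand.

The card would get me home early, but what would matching curves mean? If curing changed something about the membrane, detergent could wipe that out in a tube just as in a well. Simply omitting it might leave me watching almost nothing happen at 30 °C. I need a second bath at 37 °C, and its detergent-free tubes are the ones I most want to see.

Two strains, three independent cultures each, two temperatures, and either no Triton or 0.05% make 24 tubes, plus blanks. With staggered starts, I can read each every 15 minutes. If that is too much, I will shed extras like heat-killed cells and protect both 37 °C sets.

I will start near OD600 0.7 in 50 mM potassium phosphate, pH 7.0, and mix before reading so that settling cannot pass for lysis. After blanking, 100 × (1 − ODt/OD0) gives the percentage lost since time zero. I will believe a gap within a condition if it stands clear of the variation among cultures and returns next week. This reasoning rests on one strain family, so I cannot predict which of mine, if either, will be faster.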